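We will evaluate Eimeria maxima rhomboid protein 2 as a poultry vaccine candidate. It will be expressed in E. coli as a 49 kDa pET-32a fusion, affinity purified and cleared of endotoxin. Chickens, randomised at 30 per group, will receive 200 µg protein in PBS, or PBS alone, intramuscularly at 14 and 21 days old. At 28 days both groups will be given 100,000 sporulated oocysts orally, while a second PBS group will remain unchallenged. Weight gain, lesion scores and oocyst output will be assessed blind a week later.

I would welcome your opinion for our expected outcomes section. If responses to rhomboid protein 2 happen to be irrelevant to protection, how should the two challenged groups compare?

A comparison of protein with PBS assumes that the injected material has no protective activity apart from the intended antigen. Here the material also contains roughly 18 kDa of vector-derived thioredoxin and tags, and may retain traces of bacterial components.

The fusion partner can provoke its own immune response. To affect the outcome, however, that response would have to recognise the parasite well enough to restrict its development inside intestinal cells. Eimeria has thioredoxins, but their distant similarity to the E. coli protein makes useful cross-protection unlikely.

Nonspecific innate stimulation is the other possibility. It would have to persist for a week after an intramuscular injection and act in the gut against 100,000 oocysts. With the protein purified, endotoxin removed and no adjuvant given, little remains to drive such an effect, or to depress growth during the challenge week. A tag-only group would document this, but is unlikely to differ from PBS.

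If responses to rhomboid protein 2 are irrelevant to protection, the two challenged groups should show similar weight gain, lesion scores and oocyst output. Both should gain less weight than the unchallenged birds, which should have no coccidial lesions and shed no oocysts.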